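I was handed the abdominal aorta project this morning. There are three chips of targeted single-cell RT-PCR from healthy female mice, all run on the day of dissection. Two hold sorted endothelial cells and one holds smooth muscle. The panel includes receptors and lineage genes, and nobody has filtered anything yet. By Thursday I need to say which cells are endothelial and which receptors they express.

Ordinarily I would discard anything with Myh11, but preamplified traces could make every aortic endothelial cell fail. That pattern is thinly documented, so I'll look for it by plotting Myh11 against the muscle chip. If the point halfway between the median Cts sits in a clear gap, I'll cut there, keeping Cdh5-positive cells where Myh11 comes up later or never. Overlapping cells get flagged. Before listing receptors, I also want independent support: endothelial Gpr116 and Eltd1 on, muscle Lgr6 and Mrgprf low or off. If both pairs are strong, I'll suspect a doublet.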